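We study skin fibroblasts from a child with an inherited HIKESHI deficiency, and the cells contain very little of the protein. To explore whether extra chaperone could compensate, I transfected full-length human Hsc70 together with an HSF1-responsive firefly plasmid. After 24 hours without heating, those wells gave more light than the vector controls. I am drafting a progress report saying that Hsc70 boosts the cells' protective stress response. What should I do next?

Hold that sentence, because the extra light may have nothing to do with HSF1. Supplying more cargo does not replace a missing carrier. Your Hsc70 is probably stranded in the cytoplasm, where it could keep the unstable firefly enzyme working longer. That mechanism is unproven, and evidence from one knockout cell type may not transfer to patient fibroblasts.

First, repeat the experiment with Hsc70 bearing a classical nuclear localization signal, which bypasses Hikeshi. Compare several doses with your present construct and an export-tagged one, stain for their location, and include HIKESHI replacement.

Next, measure HSPA1A, DNAJB1 and HSPH1 mRNA in each condition.

Finally, express cytoplasmic firefly luciferase constitutively, with and without your original Hsc70. Give half the wells 25 μg/ml cycloheximide for two hours, and divide treated by untreated luminescence to obtain retention.

Higher retention with unchanged transcripts points to a longer-lived enzyme. Your draft claim becomes credible only if the transcripts rise too. If nuclear Hsc70 lowers both light and transcripts, report that it restores repression.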